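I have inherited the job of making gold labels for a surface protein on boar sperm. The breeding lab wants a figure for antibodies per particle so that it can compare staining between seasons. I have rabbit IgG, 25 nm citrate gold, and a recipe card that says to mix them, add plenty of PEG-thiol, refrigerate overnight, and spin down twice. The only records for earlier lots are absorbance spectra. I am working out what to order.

First I must give the IgG a sulfur-terminated linker, before it ever touches gold. With that anchor I can budget on keeping about half. Following the card could leave nothing measurable after the washes, since a night of excess thiol probably pushes adsorbed protein off. Adding a subsaturating dose ahead of the PEG would not reliably protect it.

I will therefore order 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and couple it at 2.5 moles per mole of IgG, overnight at 4 °C in HEPES-buffered saline, pH 8.6. Then I will offer each particle roughly ten antibodies for two hours in the cold, backfill, and wash.

For the count, I need particle molarity, which is A450 divided by 1.1 × 10⁹ in a 1 cm cuvette. I also need moles of protein, which I will get by stripping with DTT and heated SDS and running a gel with native and PEGylated IgG standards. I will report protein moles over particle moles.

Experience elsewhere is inconsistent, so I will also assay one lot made exactly by the card.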